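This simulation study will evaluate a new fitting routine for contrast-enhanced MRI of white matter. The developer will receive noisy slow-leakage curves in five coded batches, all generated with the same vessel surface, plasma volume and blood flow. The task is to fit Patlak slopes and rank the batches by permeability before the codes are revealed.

Slopes will be compared directly. In real ageing brains, that would be ambiguous, because the slope is permeability times vessel surface, and adjusting for plasma volume does not account for surface. How slope and plasma volume vary together there differs between labs and needs checking in each cohort.

Here, surface, plasma volume and flow are identical across batches, so a steeper slope, beyond fitting noise, means higher permeability. No covariate is needed. We will calculate each batch's mean slope with its confidence interval and rank permeability in that order.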